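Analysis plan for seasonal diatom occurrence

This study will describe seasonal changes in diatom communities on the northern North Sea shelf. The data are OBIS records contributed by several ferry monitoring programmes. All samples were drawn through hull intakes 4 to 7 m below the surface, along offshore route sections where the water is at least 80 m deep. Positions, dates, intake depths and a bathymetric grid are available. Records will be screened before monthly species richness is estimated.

We will apply the standard screen, removing any record whose sampling depth exceeds the depth of its grid cell, and analyse the remainder as planktonic.

This rule can be damaging in shelf compilations that include bottom sampling. There it may discard around half of the records with depths and leave few benthic ones, whereas a coarse contour test removes under one percent, so each needs its own accounting. The likely cause is that samples taken at the seabed have no margin for error. Our intakes were more than 70 m above it, which is far beyond ordinary grid discrepancies on this shelf.

For each record we will subtract grid depth from intake depth, with both positive downward, and exclude positive results as probable entry errors. Records without a matching cell will be counted and their coordinates reviewed.

Because losses reported elsewhere are mixed, the analyst should verify that exclusions are negligible for each programme and inspect the metadata if they are not. Monthly richness will then be estimated from the retained records.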